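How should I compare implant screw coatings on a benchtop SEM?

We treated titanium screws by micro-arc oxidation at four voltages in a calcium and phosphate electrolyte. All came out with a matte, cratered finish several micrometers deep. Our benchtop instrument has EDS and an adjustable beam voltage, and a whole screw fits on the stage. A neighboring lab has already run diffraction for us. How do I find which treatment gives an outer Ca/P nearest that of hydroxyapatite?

The usual way is to point the beam at the intact screw, but that can put your treatments in the wrong order. Rough coatings may read as much as 0.5 higher in Ca/P than they do in section, and the excess is too variable for one correction factor. Calcium-rich deposits or absorption of phosphorus X-rays by surface relief might be responsible, though neither explanation is established.

Save those spectra for your report, since polishing can wash out soluble calcium, but decide from sections:

1. Cut perpendicular to the coating, mount in conductive resin, grind, and finish with diamond and colloidal silica. Make sure the edge has not chipped.
2. Acquire three or more separate metal-to-resin line scans per treatment at 12 kV and 5,000–10,000×, with points about 0.3 µm apart.
3. Find where titanium falls and calcium and phosphorus plateau. Keep the outermost 2 µm of that layer, or less if it is thinner, omitting pores and resin.
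4. Divide each scan's mean Ca atomic percent by its mean P atomic percent, then compare treatment means and spreads.

Absolute accuracy is unproven, so see whether your diffraction patterns support the order.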